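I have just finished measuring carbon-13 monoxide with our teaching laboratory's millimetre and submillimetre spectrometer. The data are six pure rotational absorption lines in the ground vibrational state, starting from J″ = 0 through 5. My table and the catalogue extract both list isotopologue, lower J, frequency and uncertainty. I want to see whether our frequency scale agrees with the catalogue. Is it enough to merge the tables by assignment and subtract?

Yes, that is enough. Merging by assignment becomes unsafe in rovibrational lists where one lower level can lead to several upper J values and a wrong P/Q/R letter selects the wrong one. Your lines are pure rotational absorptions of a closed-shell diatomic molecule, so every one has J′ = J″ + 1. Lower J identifies the transition completely, and there is no branch choice to repair.

Put both tables in the same frequency units and join them on isotopologue and J″. Check that you obtain six pairs. Do not impose a frequency window, since that could hide the offset you are looking for.

For each pair, calculate measured minus catalogue frequency, and combine the two uncertainties in quadrature. Plot the differences against frequency with those error bars. A difference proportional to frequency suggests an error in your reference oscillator, whereas one stray point calls for a look at that line's baseline and fit. If the differences scatter around zero within their uncertainties, report agreement at that precision.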